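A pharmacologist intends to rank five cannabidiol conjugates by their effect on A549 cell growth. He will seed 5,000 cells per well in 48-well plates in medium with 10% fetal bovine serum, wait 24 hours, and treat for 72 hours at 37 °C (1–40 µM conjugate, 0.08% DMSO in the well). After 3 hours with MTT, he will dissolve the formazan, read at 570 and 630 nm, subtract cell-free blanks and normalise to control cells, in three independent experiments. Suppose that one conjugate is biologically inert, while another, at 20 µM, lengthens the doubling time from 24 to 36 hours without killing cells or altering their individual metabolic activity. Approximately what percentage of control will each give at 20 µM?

The MTT assay relies on metabolically active cells whose formazan output is proportional to their number. Adherent A549 cells suit it well, and activity per cell is stipulated to be unchanged. Over 72 hours, controls double three times, an eightfold increase, while the slowed cells double twice, a fourfold increase.

That comparison requires the controls to keep growing. The 5,000 seeded cells become roughly 40,000–80,000, depending on the lag after plating, on about 1 cm². This is below or approaching confluence for A549, so crowding or flattening of the MTT response might raise the ratio by a few points, but should not hide the effect.

The solvent could in principle slow growth too. However, appreciable inhibition generally needs roughly 0.5–1% DMSO or more, at least six times the 0.08% used. Its effect should be negligible, and matching DMSO in the controls would cancel any remainder.

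The inert conjugate should therefore give about 100% of control, and the active conjugate about 4/8, or 50%, at 20 µM. That halving reflects slower proliferation alone, with no cell death.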